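Anyone mapping accessible DNA would naturally assume that the tagging temperature for unfixed nuclei also serves for fixed ones. My reading says otherwise. Going from 37°C to 55°C weakens promoter signal in unfixed nuclei but strengthens it after formaldehyde, possibly because crosslinks protect against heat. What I take from this is that a sample's preparation can change the conditions under which it shows best.

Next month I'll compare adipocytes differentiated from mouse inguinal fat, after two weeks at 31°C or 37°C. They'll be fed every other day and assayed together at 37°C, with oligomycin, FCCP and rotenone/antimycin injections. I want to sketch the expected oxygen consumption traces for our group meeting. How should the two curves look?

Here again, a pretreatment is followed by a protocol built for untreated material, which risks undervaluing the treated sample. Cool culture stands where fixation stood, and the analyser's heater replaces the thermocycler. The analogy can't give me the direction: fixed nuclei want more heat, whereas these adipocytes are known to reveal their advantage with less, for reasons not yet understood.

So I'll draw the cooled cells starting about 2.5 times higher, with the curves possibly meeting after FCCP. My audience would read that as extra demand eating into an unchanged capacity.

I'll therefore add a 31°C panel, where the basal gap persists and the cooled cells also peak higher. Unlike a sequencing study, mine shouldn't settle on one temperature after a pilot, because I need the contrast. I'll assay both cultures at both, start FCCP at 1 µM and titrate it in each condition, normalise to DNA, and test the interaction between culture and assay temperature separately for basal and maximal rates.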